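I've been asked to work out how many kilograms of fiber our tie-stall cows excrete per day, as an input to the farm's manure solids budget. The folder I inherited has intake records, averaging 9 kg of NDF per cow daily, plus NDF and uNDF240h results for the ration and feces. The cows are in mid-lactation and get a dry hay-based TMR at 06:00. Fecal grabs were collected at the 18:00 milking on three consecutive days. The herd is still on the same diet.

Excreted NDF is intake × (1 − digestibility/100), so any error in digestibility goes straight into the budget. I'd get that percentage from 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)], all on a dry matter basis.

But 18:00 is twelve hours after feeding. In cows fed like ours, the fecal marker tends to be near its peak then, having been lowest in the first four hours. All three evenings probably overstate digestibility, so I would understate excretion. A bias of one to three points on 9 kg is about 0.1–0.3 kg per cow daily. That is only a rough scale, and I shouldn't apply it as a correction.

I'll mark the current excretion figure as probably low and collect again for three days. A 14:00 sample, at hour 8, would do. Staff are already here at 18:00 and 06:00, though, so I'll average fresh 12- and 24-hour samples and let high and low roughly balance.

There isn't much evidence behind those hours. I'll also sample several cows every three hours around the clock and pool equal dry weights per cow. If my pairs consistently fall on one side of those pools, I'll change the times before finalizing the budget.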